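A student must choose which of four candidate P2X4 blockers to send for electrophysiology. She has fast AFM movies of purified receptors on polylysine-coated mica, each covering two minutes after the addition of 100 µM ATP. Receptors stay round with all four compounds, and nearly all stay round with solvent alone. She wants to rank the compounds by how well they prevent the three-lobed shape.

**1. Can these movies support a ranking?**

They cannot, because the control barely responds. Polylysine can make P2X4 look inactive, possibly by restraining it or trapping ATP. She should change the support before adding more ATP.

**2. How should she repeat the measurement?**

She should soak bare, freshly cleaved mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into calcium-free Tris saline at pH 7.4, and adsorb receptors for about 30 minutes. After a gentle rinse, she adds compound or solvent with 200 µM caged ATP, takes a baseline, and delivers a calibrated flash while scanning. Particles will drift, so she tracks them and averages about ten per time point, regardless of shape.

**3. When is ranking justified?**

Solvent controls should respond within seconds, recover on washout, and ignore UV alone. She can then calculate inhibition as 1 − (responding fraction with compound / responding fraction with solvent) at matched times. The surface explanation is not firmly established, so she should confirm the order in a supported bilayer.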